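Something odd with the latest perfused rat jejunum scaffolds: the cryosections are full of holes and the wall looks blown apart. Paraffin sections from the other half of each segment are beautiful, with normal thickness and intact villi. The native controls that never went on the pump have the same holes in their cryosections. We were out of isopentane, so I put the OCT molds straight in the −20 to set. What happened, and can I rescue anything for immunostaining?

That's ice crystal damage from slow freezing at −20. The native controls and good paraffin sections show that your perfusion was fine. Refreezing won't close the holes, so I'd do this:

1. Immunostain the paraffin halves. Start with citrate retrieval at pH 6 for 20 minutes at about 95 °C, on charged slides. Laminin and collagen IV often do better with pepsin or proteinase K. Optimize on native tissue first.
2. Keep the frozen blocks for antibodies that fail in paraffin, judging only whether the protein is present.
3. Next time, freeze in isopentane on dry ice or, failing that, on a metal block chilled in liquid nitrogen or in powdered dry ice. Store at −80. If you fix first, sink the tissue in 30% sucrose before embedding.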